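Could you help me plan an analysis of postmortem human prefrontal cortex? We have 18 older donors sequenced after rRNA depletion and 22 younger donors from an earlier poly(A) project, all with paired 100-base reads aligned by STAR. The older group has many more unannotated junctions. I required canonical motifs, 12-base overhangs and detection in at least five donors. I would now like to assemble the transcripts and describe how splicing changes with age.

Screen every sample for repeat-induced junctions with EASTR before you assemble or interpret anything. When an unspliced repeat read mismatches the reference, STAR may score it better by splitting it between nearby copies. The resulting false intron can pass all three of your filters. Depleted libraries retain much more intronic RNA, so expect several percent of their spliced alignments to be flagged, against around one percent for poly(A).

The procedure is as follows.

1. Take a 100-base window centered on each splice site.
2. Align each pair in minimap2 with k-mer 3, minimizer window 2, chaining score 25, match 3, mismatch 4, gap opening 12/32 and extension 2/1. Junctions with no alignment stay.
3. Take the central 30 bases of both aligned segments, plus a hybrid of the 15 exonic bases from each side. Count their end-to-end genomic hits with Bowtie2.
4. Similarity is two-anchored when it extends at least seven bases on both sides of both sites, with starts offset by under 14 bases. Flag such junctions if both segments map repeatedly or the hybrid maps contiguously.
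5. Among the others, keep likely duplicated exons, with offsets of at least 43 and no hybrid hit. Flag the remainder only if both segments have roughly ten or more hits.
6. Remove the supporting alignments, and screen your guide annotation too.

Confirm that removals are overwhelmingly unannotated and score poorly in SpliceAI. Compare assemblies before and after, inspecting any losses in tandem gene families.

Then report each group's flagged fraction and recount distinct junctions, since alignment percentages do not tell you how many of those are false. Flags rest mostly on annotation agreement, and survivors remain unproven. Only the remaining excess deserves a biological explanation, and because age and preparation coincide in your design, attributing it to age will require matched libraries.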